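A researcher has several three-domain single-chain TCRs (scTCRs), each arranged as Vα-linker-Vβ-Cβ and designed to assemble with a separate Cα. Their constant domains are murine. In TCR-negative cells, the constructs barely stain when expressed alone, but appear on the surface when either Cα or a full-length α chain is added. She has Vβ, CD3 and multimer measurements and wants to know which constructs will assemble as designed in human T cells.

She should repeat the test with competitors present and judge only the mispairing that remains.

**Question 1. Which cultures does she need, and why?**

Almost any solitary α rescues an scTCR, so her data overstate the problem. In a T cell, β takes up α and the supplied Cα occupies the scTCR.

She needs the scTCR alone (background), with Cα (intended), with α (uncontested), and with α plus full-length β (contested). She also needs α plus Cα, with and without β, to see how much intended binding survives. She should test parental α and several unrelated human chains, because their strengths differ and murine versions exaggerate pairing. The β should be nonparental and belong to another Vβ family.

**Question 2. How can she recognize true Vα replacement and rank the constructs?**

She should run every culture again with a CDR3α point mutant that, given Cα, expresses normally but binds no multimer. Parental α can restore binding only by substituting its own Vα, whereas an unmutated scTCR could bind after merely borrowing Cα.

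From the scTCR's Vβ fluorescence, she calculates (contested − background)/(intended − background). Vβ cannot reveal mispairing in cultures given Cα, and CD3 cannot where αβ receptors form. Good constructs score low, regain little binding as mutants, and bind strongly in unmutated form with α and Cα present. The score is unvalidated, so replicate variation must guide her without a cutoff.

**Question 3. What must precede a final decision?**

Primary T cells can expose replacement that a line misses. There she compares the mutant plus parental α with the mutant plus Cα, testing function against both a peptide titration and endogenously processed antigen. Saturating peptide alone would inflate the effect. For persistent replacement, she should try a disulfide linking Vα to the linker's C-terminal end, which may leave Cα borrowing intact. The supporting evidence is sparse and covers neither clinical safety nor CD3ζ fusions.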